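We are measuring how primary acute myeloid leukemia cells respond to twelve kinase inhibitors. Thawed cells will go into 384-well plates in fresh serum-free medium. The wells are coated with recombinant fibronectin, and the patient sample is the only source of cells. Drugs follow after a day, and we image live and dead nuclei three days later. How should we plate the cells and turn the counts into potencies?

Image counts require separable nuclei. When leukemia cells in fresh serum-free medium land on a stromal monolayer, that layer can detach and gather them into uncountable clumps, which is the reason for suspending them in stroma-conditioned medium. Your wells carry only a protein coating, so there is no monolayer to lose. Plate in fresh medium as planned. Each count then reflects the number seeded multiplied by net survival and growth. With equal seeding, dividing treated live counts by the vehicle mean isolates the drug effect. Fit that ratio against log concentration to estimate potency.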